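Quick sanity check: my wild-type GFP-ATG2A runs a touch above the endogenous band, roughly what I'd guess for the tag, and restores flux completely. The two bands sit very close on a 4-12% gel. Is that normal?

Yes, that's normal. ATG2A is about 213 kDa and GFP adds about 27 kDa, so the fusion is only around 13% larger. Migration depends roughly on the logarithm of mass, and both proteins run in the compressed upper part of a 4-12% gel, so a small gap is just what you'd expect. Together with complete rescue of flux, it says the construct is behaving properly, and I'd carry on with it.

You only need more separation if you want a clearer figure or need to quantify the two bands individually. In that case:

1. Run the same gel longer, letting everything below about 50 kDa run off. If it is Bis-Tris, use MOPS buffer, which resolves large proteins better than MES. Choose a large loading control such as vinculin, since actin and GAPDH will be lost.
2. Switch to a 3-8% Tris-acetate gel or a 6% Tris-glycine gel if that isn't enough, as both spread out this size range.
3. Load less and use a shorter exposure, because a strong fusion band easily spreads into its neighbour.

For the figure, an anti-GFP blot alongside the anti-ATG2A blot identifies the tagged band however close the two run. If you go on to compare mutants, use this wild-type line as the reference and match expression levels, since overexpression can hide a partial loss of function.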